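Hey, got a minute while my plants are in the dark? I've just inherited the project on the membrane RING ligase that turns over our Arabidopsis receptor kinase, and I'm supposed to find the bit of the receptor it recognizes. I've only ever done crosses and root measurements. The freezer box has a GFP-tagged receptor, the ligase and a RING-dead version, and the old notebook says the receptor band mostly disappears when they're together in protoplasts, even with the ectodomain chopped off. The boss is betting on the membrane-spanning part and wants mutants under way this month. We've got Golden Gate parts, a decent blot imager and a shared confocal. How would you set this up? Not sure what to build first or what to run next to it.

I'd build transmembrane replacements first, and repeat the notebook experiment while you clone. Your boss may be right, but removing the ectodomain still leaves the helix, the juxtamembrane stretches on both sides and the kinase as candidates.

Sequence the freezer plasmids, then make Golden Gate modules for those regions from your receptor and an unrelated receptor kinase that you confirm the ligase ignores. Build your receptor with the other helix, the other receptor with your helix, and your ectodomain-free version without its kinase. Transferring sensitivity is stronger evidence than losing it, but a foreign helix or point mutation may block a ligase that needs nothing specific there. So also build your receptor with an all-valine helix of the same length. Keep the signal peptide, C-terminal GFP, any tryptophans at the helix ends and basic residues just inside the membrane, which help set orientation.

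Run each construct with active ligase, RING-dead ligase and empty vector, with wild-type receptor every time. Start with about 10 to 20 micrograms of total DNA per 40,000 protoplasts, keep that total constant, and harvest after 12 to 16 hours. Include a separately expressed transfection marker, since Rubisco only tells you about loading. Blot for GFP, normalize to the marker, and compare active with RING-dead across three protoplast batches. Heat samples at about 65°C for ten minutes, as boiling can aggregate membrane proteins. Check each construct on the confocal too, because one stuck in the ER may look resistant simply by never meeting the ligase.

If the valine version still disappears, the replaced side chains aren't required, whatever the swaps suggest, so swap the juxtamembrane stretches and kinase next. If it reaches the surface normally but resists, replace three or four native helix residues at a time with leucine or alanine, then narrow down to single positions. Add candidates back to the valine helix and look for even partial rescue. Test resistant mutants by co-immunoprecipitation with the RING-dead ligase to help separate lost binding from lost ubiquitination sites.

This week, practice with a plain GFP plasmid and healthy, unbolted four-week-old plants until about half the cells glow. If protoplasts keep misbehaving, Nicotiana benthamiana infiltration is more forgiving, though you'll need binary vectors.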